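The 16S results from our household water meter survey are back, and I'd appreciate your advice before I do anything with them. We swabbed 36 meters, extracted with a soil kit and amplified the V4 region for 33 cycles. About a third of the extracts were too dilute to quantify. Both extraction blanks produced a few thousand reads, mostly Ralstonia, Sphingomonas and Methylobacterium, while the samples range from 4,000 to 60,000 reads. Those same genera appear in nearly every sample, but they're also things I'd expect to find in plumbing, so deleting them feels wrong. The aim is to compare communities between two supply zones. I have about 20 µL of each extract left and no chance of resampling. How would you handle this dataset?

I'd keep those genera and test whether the zone comparison holds with and without the likely contaminants. You probably have both reagent and plumbing organisms under the same names.

First check whether zone is confounded with extraction batch or low DNA yield, since either could create a false difference. Then work with exact sequence variants, using DADA2 or similar. Variants that occur in the blanks and become relatively more abundant as DNA concentration falls are your strongest suspects.

Spend about 4 to 6 µL of each extract, including the blanks, on duplicate 16S qPCR, because read counts are a poor guide to biomass. Include a tenfold dilution to check for inhibition by metals. Use those concentrations in decontam's frequency method, as two blanks give its prevalence method little power. Flag samples with less than roughly ten times the blanks' copy number, and don't subtract blank reads. If qPCR isn't available, flag the unquantifiable samples that cluster with the blanks.

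Compare zones using Bray-Curtis PERMANOVA at even depth, with a dispersion check, on three versions: all data, suspect variants removed, and flagged samples removed as well. Report all three. Agreement is reassuring, while a difference that depends on the weakest samples remains unresolved. Freeze the remaining extract, since resequencing would reproduce any contamination already in it.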